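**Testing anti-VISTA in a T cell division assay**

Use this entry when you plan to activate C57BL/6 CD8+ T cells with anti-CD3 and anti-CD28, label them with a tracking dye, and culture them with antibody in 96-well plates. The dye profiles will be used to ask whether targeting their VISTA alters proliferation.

1. Replate every group at 3 × 10⁶ live cells/mL and keep it dense. Surface VISTA then lasts at least 72 hours, whereas the sparse seeding usual for division assays removes it within 24 and can make the antibody look inert.

2. Add back some saved culture medium after labeling, and restain the day after washes or feeds. Medium conditioning or oxygen depletion may contribute, though this is unconfirmed.

3. Check live cells against an isotype control immediately before treatment to establish that the target is present. Proceed only with VISTA-positive cultures.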